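In neurons bathed in gluconate instead of chloride, recycled vesicles can stall partway through acidification. Chloride seems necessary for finishing, yet with less HEPES buffer they slowly finish without it. Trapped buffer probably overwhelms a weakened proton pump. Thus a concentrated, unvaried ingredient can turn a handicap into an apparent absolute requirement.

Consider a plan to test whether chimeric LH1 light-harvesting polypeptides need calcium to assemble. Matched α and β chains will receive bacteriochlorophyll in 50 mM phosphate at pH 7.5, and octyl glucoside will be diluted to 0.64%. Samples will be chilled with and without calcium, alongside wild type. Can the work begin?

Here omitting calcium is the handicap, and phosphate is the unvaried ingredient. Its ionic strength is about 0.12 M, and half that can eliminate a marginal chimera's calcium-free assembly, although the mechanism is unknown. A blank spectrum would therefore prove no requirement. Nor would wild type expose the problem, since it assembles well in phosphate.

Dilution suffices for the vesicles, but phosphate also precipitates calcium and must be replaced. Dissolve 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, adding no salt, to keep ionic strength below 0.02 M. Split the sample, give half 5 mM CaCl₂, and chill to 4 °C. Compare LH1 relative to free pigment, and if calcium-free assembly is still absent, report only that none was detected under those conditions.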